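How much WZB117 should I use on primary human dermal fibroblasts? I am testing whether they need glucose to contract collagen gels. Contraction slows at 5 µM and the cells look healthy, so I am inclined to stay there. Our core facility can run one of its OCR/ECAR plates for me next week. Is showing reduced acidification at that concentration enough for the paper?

Measure what the drug does to oxygen consumption (OCR) before the cells get any glucose, across a full dose range. If OCR drops when there is no glucose to import, the drug is doing something else, and healthy appearance will not reveal it.

The concern is that WZB117 already suppresses respiration at 1 µM in activated primary human CD4+ T cells, while a complete glycolytic block takes close to 100 µM. Support for those figures is thin and results vary among groups, so find out how your fibroblasts behave.

Ask the core to collect baselines in glucose-free medium containing glutamine. Have them inject vehicle or 1, 5, 12.5, 25, 50 and 100 µM, one condition per well, and read for roughly 25 minutes. Next comes glucose to 1 g/L, and finally 2-deoxyglucose to 4.5 g/L, which should reverse the glycolytic rise in acidification (ECAR). Always compare the same time points, because glucose can depress OCR by itself.

Work out two numbers per dose. Glycolytic inhibition is 1 − (ECAR rise after glucose with drug ÷ the rise with vehicle). Retained respiration is OCR immediately before glucose over baseline OCR, divided by that ratio in vehicle wells.

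You want strong inhibition with respiration and viability no further from vehicle than its normal scatter across donors. Retest any candidate in your gel medium for the full exposure, since glucose and serum may change its potency.

Be prepared to find no such dose. You would then describe WZB117 as inhibiting both pathways and test contraction by removing and restoring glucose, or by substituting galactose. Switching transporter inhibitors means repeating the titration.

Finally, try gels with a respiratory inhibitor dosed to reproduce any OCR drop you measured. If they contract just as slowly, your 5 µM result cannot establish a need for glucose.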